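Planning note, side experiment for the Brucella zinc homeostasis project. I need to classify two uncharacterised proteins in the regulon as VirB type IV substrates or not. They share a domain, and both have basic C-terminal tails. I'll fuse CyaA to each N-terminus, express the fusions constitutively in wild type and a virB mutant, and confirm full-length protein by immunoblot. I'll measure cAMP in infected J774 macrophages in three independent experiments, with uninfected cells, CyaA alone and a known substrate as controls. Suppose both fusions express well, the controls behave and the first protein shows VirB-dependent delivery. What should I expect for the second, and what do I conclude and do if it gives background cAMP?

The first protein's delivery makes the second a somewhat better candidate, but no more than that. A shared domain usually reflects what a protein does or binds, and need not contain its export signal. Basic C-terminal tails occur in many type IV substrates, but also in many proteins that never leave the bacterium. Either result for the second would be unsurprising.

If it gives background cAMP, several explanations are already covered. Constitutive expression removes any dependence of its promoter on zinc, and the immunoblot argues against failed synthesis or wholesale degradation. The known substrate and the first protein show that infection, VirB activity and cAMP detection all work. Poorer intracellular survival of the virB mutant could exaggerate the VirB dependence of a positive, but cannot explain a negative in wild type. Three experiments make a chance failure unlikely, although very weak delivery could still be missed.

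What remains is the fusion itself. Placing CyaA at the N-terminus leaves the tail free, which suits a substrate recognised by its C-terminus. That has only been assumed here, and some Brucella effectors appear to need N-terminal sequences, including signal-peptide-like or membrane-targeting segments. A cyclase domain of about 400 residues in front of such a sequence could block delivery while leaving a perfectly good full-length band. The first protein's success shows only that it tolerates the tag, and none of the controls tests this for the second. Repeating the same construct would reproduce the same false negative.

Background cAMP should therefore be recorded as no translocation detected with N-terminal CyaA, leaving the protein unclassified, because the risk of a tag artefact is substantial. The next step is to move CyaA to its C-terminus and test that fusion in both strains with the same controls. VirB-dependent cAMP would identify it as a substrate, while background in both orientations would make it probably not one under these conditions.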